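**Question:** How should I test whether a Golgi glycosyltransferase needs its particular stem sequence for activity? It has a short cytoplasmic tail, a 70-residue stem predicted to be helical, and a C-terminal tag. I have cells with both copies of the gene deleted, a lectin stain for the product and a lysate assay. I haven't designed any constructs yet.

**Best answer:** Background from the cells' own copy is the usual concern, but your deletion disposes of that.

The harder part is that you can't remove a sequence without rebuilding the structure it forms. When one part does several jobs, replacing it can spoil more than you intended, making your chosen job look essential. In influenza polymerase, one mutation meant to stop RNA cap binding also weakens contact with a host enzyme. That probably explains some of its faster movement, which is easily credited to cap binding.

Your stem's other job is spacing the catalytic domain from the membrane. Seventy helical residues span about 105 Å, whereas 70 flexible ones can stretch to 245 Å. A spacing defect would read as a sequence requirement.

An equal-count linker therefore isn't a length control. It can lose activity that one about half as long preserves, while a very short one can fail too. That is known from just one enzyme, so bracket it: order glycine-serine linkers of roughly 4, 38 and 70 residues. Express them beside wild type, stain for product, and divide lysate activity by enzyme abundance. Draw your conclusion from the best performer, since one full rescue shows that the sequence is unnecessary for activity under your conditions.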